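At a fly's nerve-muscle synapse, a tiny spontaneous voltage blip is usually taken to mark one vesicle of transmitter. In hyperexcitable mutants these blips are oversized, probably because several vesicles release together. Dividing a stimulated response by the average blip then gives too few vesicles, so physiologists measure the unit separately, under conditions where release is rare.

The difficulty is general: a tally falls short whenever its supposed units contain several members.

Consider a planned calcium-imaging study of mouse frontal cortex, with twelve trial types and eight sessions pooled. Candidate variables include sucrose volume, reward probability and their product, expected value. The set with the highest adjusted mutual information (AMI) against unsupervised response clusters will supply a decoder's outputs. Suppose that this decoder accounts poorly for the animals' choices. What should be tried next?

Here a response cluster is the blip, and the encoded variables are the vesicles. Expected value correlates with its ingredients, so their clusters may fuse, especially if sessions differ. Such merging is probably one reason why the AMI maximum undercounts in macaque orbitofrontal data. In mice it remains a suspicion, but the decoder may simply lack an output, and we could wrongly conclude that this cortex carries little about choice.

We cannot make variables occur one at a time in these recordings, so the independent estimate must come from analysis. Settle the number of variables apart from their identity. Add variables by regression while each explains at least another 5% of responses, then rebuild the decoder with the best AMI subset of that size. To test the diagnosis, simulate known variables with the study's correlations, noise and session variability, and see whether the AMI maximum returns fewer than went in.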